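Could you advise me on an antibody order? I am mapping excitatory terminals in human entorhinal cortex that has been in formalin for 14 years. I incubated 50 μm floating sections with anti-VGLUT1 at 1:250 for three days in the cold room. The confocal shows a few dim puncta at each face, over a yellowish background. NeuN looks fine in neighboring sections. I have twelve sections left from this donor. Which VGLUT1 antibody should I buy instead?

Give your present antibody a second 72-hour incubation, freshly diluted, before buying anything. Dim surface puncta resemble epitope loss, but antibody may simply run short or move slowly in such cross-linked tissue. Good NeuN staining doesn't exclude this, because antibodies differ.

First reduce that background by leaving new sections in PBS under a 30-watt ultraviolet lamp for 18–24 hours. Permeabilize for 30 minutes in 0.3% Triton X-100, then add 2% horse serum and block for two hours. Shake in primary, still at 1:250 in blocker, for 72 hours at 4 °C. Replace it with fresh primary for another 72 hours, wash, and apply secondary for two hours at room temperature. You need neither retrieval nor clearing. If you move to 100 μm, use three primary and two secondary rounds.

The evidence is largely qualitative, so spend six sections on one, two and three rounds, each with a no-primary partner. Image them identically and keep the shortest schedule giving crisp puncta throughout. Order a replacement if three rounds fail.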